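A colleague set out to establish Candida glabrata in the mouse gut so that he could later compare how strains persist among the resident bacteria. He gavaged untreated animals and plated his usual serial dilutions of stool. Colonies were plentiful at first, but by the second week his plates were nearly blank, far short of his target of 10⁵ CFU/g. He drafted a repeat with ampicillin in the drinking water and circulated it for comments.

These plates cannot distinguish clearance from successful low-level carriage. Untreated mice can hold about 10³ CFU/g in the cecum for three weeks, a hundredth of his target and easily lost by dilution. Ampicillin would raise the counts, but it would disturb the bacteria and could conceal the fitness differences he wants to find.

Clearance is also plausible. Support for three-week persistence comes from one facility using the ATCC 2001 background. Elsewhere, comparable doses can disappear in under a week, and a twentyfold lower dose can be mostly gone in two. The reason has not been tested, so his repeat should be an untreated wild-type pilot across several cages.

1. Acclimate eight-week-old female C57BL/6J mice in filter-top cages. Give standard chow and plain water throughout, with no antibiotics or immunosuppressants.
2. Give one gavage of 10⁸ cells on day 0. House controls given buffered saline separately.
3. Collect individual stool samples on days 1, 3, 7, 10, 14, 17 and 21. Early positives may only be inoculum in transit.
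4. Weigh and homogenize the samples, and plate them on chromogenic Candida agar, always including undiluted material. Do the same with the cecum on day 21.
5. Compute CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). With 50 mg in 1 mL and 0.1 mL plated, one colony sets a detection limit of 200 CFU/g, and successful carriage may give only five. Reduce the buffer or add plates if needed.
6. Record the proportion of positive mice beside log CFU/g, because a less fit strain may simply be cleared more often.

He can move on to strain comparisons if most mice reach a plateau and are positive on day 21, with negative controls. Otherwise, he should verify inoculum viability and plating sensitivity. If both are sound, the clearance is probably real. Only that, or a need for high burdens, justifies considering ampicillin at 1 mg/mL, and his conclusions would then apply to an altered microbiota.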